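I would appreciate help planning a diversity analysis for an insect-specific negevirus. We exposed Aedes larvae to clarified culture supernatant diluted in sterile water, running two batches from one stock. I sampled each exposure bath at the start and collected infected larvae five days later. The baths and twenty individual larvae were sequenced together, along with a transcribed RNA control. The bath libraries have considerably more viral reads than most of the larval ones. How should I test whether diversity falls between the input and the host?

A hasty count of variants would overstate any fall, because your deeper bath libraries can reveal rare alleles that the larval libraries would miss. Ordinary depth matching deals with that.

The baths themselves are a reasonable baseline. I would question an input extracted from an artificial bloodmeal, since RNA that has sat in blood can yield surplus low-frequency G>U calls, probably through oxidation. In that case I would compare all twelve substitution classes between inputs and insects before going further. Your virus went from culture supernatant into water, so that source of false diversity is absent, and you can use the standard plan.

1. Trim and align every library with identical settings. Keep the positions that are adequately covered in all samples, so that each estimate describes the same part of the genome.
2. Subsample baths and larvae to the same viral depth. This gives rare alleles a similar chance of detection in each.
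3. Call variants separately for each sample. Use the transcribed RNA to estimate errors from reverse transcription, amplification and sequencing, and apply the same calling rules throughout. G>U needs no special exclusion.
4. Calculate 1 − Σp² at each position, where p stands for each allele's frequency. Average over all retained positions to obtain nucleotide diversity, and record the variant count too.
5. Compare each larva with the bath it came from. Show the individual differences and a confidence interval for the mean in each batch, and see whether both batches point the same way.

If the larvae are consistently less diverse after these steps, report a reduction during infection. That would be compatible with a bottleneck, although diversity alone will not separate chance loss from selection.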